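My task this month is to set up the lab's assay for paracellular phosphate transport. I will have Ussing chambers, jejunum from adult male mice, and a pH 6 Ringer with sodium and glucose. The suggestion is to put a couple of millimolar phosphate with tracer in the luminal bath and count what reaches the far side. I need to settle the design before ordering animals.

Counts on the far side will tell me how much phosphate crossed, but not by which route. At 2 mM this tissue moves more in the absorptive direction than in reverse, so calling all of it paracellular would inflate my permeability. At 70 mM, much more crosses and direction makes little difference.

If a carrier supplies the extra flux, as seems likeliest, that pattern makes sense. Its output would reach a ceiling early, while diffusion would go on growing until it dwarfed the carrier's part.

Any run at low concentration therefore needs a partner from the same stretch of gut, with phosphate and tracer both starting on the serosal side. I will hold both at 0 mV to take away any electrical push. Agreement would mean mostly passive flux, though it could conceal a little active transport. Higher absorption would send me to try a NaPi-IIb inhibitor, and I would quote a passive value from the blocked flux only if the difference vanished.

I will write the standard assay around 70 mM and budget paired tissues for anything lower.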